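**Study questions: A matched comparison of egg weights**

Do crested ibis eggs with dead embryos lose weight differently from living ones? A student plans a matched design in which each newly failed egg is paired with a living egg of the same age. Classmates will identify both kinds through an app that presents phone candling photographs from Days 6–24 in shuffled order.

**1. What should the app ask, beyond whether vessels are visible?**

Most importantly, it should ask whether the air cell has a sharp edge in the blunt-end picture. In crested ibis eggs this strongly favors a living embryo, and a vessels-only question misses it. The app should provide reference images and also ask about the sharp-end shadow, which favors life when uniformly dark and clearly bounded.

**2. What information must survive the shuffling?**

Each picture needs its incubation day. The edge becomes sharp during Days 7–12, so blur favors death or infertility only later. Vessels are seen at roughly Days 13–20 before regressing. Without ages, classmates could place normal young or late eggs in the failed group.

**3. When should an egg be entered as a death?**

One rating is insufficient, because novices disagree often and about one call in five or six is incorrect. The student should use earlier pictures to establish that an embryo developed, then recandle for arrested growth, shifting shadows and fluid reaching the air cell on tilting. Once that supports death, she should enter the egg and assign its living match.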